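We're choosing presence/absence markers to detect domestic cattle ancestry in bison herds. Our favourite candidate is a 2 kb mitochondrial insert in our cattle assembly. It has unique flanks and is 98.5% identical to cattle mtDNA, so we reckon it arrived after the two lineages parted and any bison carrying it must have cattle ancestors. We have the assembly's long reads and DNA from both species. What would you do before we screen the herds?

Your marker depends on the insert being young, and so far that rests on one assembly's bases. Mitochondrial reads may overwrite a correctly placed insert during assembly or polishing. A true identity near 90% would make it at least five times older, so bison could have inherited it without any hybridisation.

Begin by pulling out the locus, by its flanks, from several independently assembled cattle. Align every copy to the same cattle mitogenome, repeated twice to cover the circular join, and compare the percentages. Most loci agree, and the overwriting mechanism is only inferred, but a copy several points above its counterparts is suspect. If you see that, or find no other copy, reconstruct yours from raw long reads anchored in the flanks.

Next, examine several bison and yak genomes, accepting absence only where the flanks join cleanly. One carrier might reflect introgression, whereas widespread sharing suggests an ancestral insertion.

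Go ahead if independent sequences agree and those relatives have empty sites. Otherwise, hold the marker back, or you could label unmixed bison as hybrids.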